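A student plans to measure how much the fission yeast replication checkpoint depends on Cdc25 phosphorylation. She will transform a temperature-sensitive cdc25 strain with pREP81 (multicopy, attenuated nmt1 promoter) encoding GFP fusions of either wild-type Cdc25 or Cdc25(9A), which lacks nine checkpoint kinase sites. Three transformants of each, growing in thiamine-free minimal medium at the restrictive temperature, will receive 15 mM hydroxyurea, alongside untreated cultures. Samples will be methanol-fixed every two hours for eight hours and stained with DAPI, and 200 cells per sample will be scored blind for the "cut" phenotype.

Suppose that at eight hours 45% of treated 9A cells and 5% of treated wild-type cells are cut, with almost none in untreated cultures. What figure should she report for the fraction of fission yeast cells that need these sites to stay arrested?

Cut cells have entered mitosis and septated without finishing replication. The untreated cultures show that 9A alone rarely causes this, and 45% against 5% is far beyond counting error. It is tempting to subtract and say that 40% of cells need the sites.

That would require the plasmid to stand in for a normal amount of Cdc25. The pREP81 promoter is weak, but it is fully induced without thiamine, the plasmid is present in multiple copies that vary between cells, and the gene has lost its native expression controls. Dose matters because mitotic entry depends on the balance between Cdc25, which removes the inhibitory phosphate from Cdc2, and Wee1 and Mik1, which add it. In hydroxyurea, the checkpoint also raises Mik1. That could hold back a normal amount of uninhibited Cdc25 yet be overwhelmed by a few times more.

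Does the wild-type plasmid control for this? It does not, because the checkpoint can still inhibit extra wild-type protein, whereas extra 9A escapes that inhibition. Excess expression would therefore widen the very difference being measured. Untreated cells cannot settle it either, since they finish replication and have no need to arrest, and all three transformants share the same expression system. The 45% could largely be the cells carrying the most plasmid, and at native dosage the defect might be much smaller or absent.

To find out, she should integrate each allele as a single copy at the cdc25 locus under its own promoter, compare protein levels by western blot, and repeat the time course.

She should report no figure for the fraction of fission yeast cells that need these sites. What she can report is that, with Cdc25 expressed from pREP81, 45% of 9A cells and 5% of wild-type cells were cut after eight hours in hydroxyurea.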